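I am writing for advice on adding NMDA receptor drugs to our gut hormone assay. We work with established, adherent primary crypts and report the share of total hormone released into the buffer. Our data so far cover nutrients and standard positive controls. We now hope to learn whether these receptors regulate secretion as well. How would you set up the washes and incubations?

Include 1.2 mM Mg²⁺ in both. Omitting it unblocks the receptors, but crypts can rapidly detach, even in calcium-containing buffer that suits GLUTag cells. That loses signal and can exaggerate fractional release. Evidence is sparse, so check spare cultures through the full procedure at 1.2, 0.6, 0.3 and 0.1 mM, counting the same fields before and after. Reduce the incubation concentration only as far as attachment, LDH leakage, and basal and forskolin/IBMX-stimulated secretion are preserved. Since some block persists, seeing no effect will not rule out functional receptors.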